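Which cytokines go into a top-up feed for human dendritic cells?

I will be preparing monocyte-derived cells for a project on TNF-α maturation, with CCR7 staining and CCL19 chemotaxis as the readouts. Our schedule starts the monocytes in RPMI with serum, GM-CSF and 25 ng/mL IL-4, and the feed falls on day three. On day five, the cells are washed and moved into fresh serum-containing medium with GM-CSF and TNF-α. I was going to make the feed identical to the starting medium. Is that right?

Yes, use the starting medium, with both cytokines.

IL-4 does cause trouble in this sort of project when it stays in the culture while TNF-α is maturing the cells. It then cuts surface CCR7 by at least half, and the cells migrate less well and are weaker at activating T cells. Your feed comes on day three, however, while the monocytes are still differentiating. They need IL-4 at that stage, and withholding it would favor more macrophage-like cells. Your day-five medium change already removes it at the right moment.

The whole schedule can go ahead as follows.

1. On day zero, plate the monocytes in RPMI with 10% fetal calf serum, your usual GM-CSF and 25 ng/mL IL-4.
2. On day three, feed with the same mixture. If you take off any spent medium, spin it and return the cells, because many will be floating.
3. On day five, gather the floating and loosely attached cells and wash them well in RPMI.
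4. Move them into the maturation medium you describe. A suitable recipe is RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Any cells you want as an immature reference go back into GM-CSF and IL-4 instead.
5. After 48 hours, stain for CD83 as well as CCR7. CD83 by itself would not tell you whether CCR7 had come up fully.
6. Load the cells onto inserts with 8 µm pores over 500–1000 ng/mL CCL19, and count those that cross in five hours. For each culture, subtract the number that cross toward medium without chemokine.

Nothing in your plan needs changing, so make up the day-three feed with GM-CSF and the full 25 ng/mL of IL-4.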